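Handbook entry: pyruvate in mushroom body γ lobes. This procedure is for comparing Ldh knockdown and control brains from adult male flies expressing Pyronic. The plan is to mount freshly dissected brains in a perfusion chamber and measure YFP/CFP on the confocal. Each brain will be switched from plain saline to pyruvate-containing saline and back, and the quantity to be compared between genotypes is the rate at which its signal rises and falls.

Keeping brains alive is avoidable work when the goal is a single relative comparison of genotypes, since Pyronic still reports those differences in briefly cold-fixed mushroom bodies. This procedure measures rates within each brain. Fixed samples give no dynamics, so use the standard live preparation.

1. Dissect each brain in saline and secure it in the perfusion chamber. The cells must be alive to take up and clear pyruvate.
2. Select a plane through the γ lobe and record CFP and YFP in plain saline. This gives the baseline for that brain.
3. Switch to pyruvate while imaging at regular intervals. Binding reduces FRET, so YFP/CFP falls as pyruvate accumulates.
4. Return to plain saline and keep recording. The recovery of the ratio follows the loss of pyruvate from the cells.
5. Subtract background and plot YFP/CFP against time, relative to baseline. This puts all brains on a common scale.
6. Fit the falling and recovering phases for each brain, and compare those rates between knockdowns and controls.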